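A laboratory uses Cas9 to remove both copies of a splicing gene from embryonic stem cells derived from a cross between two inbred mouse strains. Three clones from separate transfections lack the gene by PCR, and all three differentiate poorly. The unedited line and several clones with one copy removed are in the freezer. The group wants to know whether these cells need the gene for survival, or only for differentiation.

Start with how a clone reaches the freezer: it must be edited and then survive. Cutting can cause loss of heterozygosity (LOH) along a chromosome. If the deletion is tolerated only after LOH, every survivor will carry it, however independent the transfections. Agreement therefore proves neither dispensability nor causation.

Next, derive the measurement. Where the parental homologs differ, alternate reads / total reads is about 0.5. Replacing one homolog's sequence with the other's drives this to 0 or 1, without changing depth or the deletion PCR. So sequence the immediate parent and every null, and plot that fraction genome-wide, inspecting the target's flanks closely. Since typical depth represents two copies, copy number is 2 × window depth / median nuclear depth. Windows of roughly 500 bases distinguish replacement from loss.

Finally, editing acts on controls too, so sequence single-copy deletions and unrelated edits. Equally frequent LOH there implicates the procedure. LOH confined to nulls, especially with a shared haplotype, suggests selection, although three clones can match by chance.

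If all three carry large LOH, claim viability only in that altered background, and treat the differentiation defect as confounded.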